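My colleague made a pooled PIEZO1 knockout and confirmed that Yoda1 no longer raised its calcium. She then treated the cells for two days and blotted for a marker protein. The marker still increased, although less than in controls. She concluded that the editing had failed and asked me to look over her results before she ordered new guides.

The blot does not establish failure. Knockout often removes even four-day Yoda1 effects, but protein responses can outlast the loss of calcium signaling. Reports conflict, so she should check each endpoint in her cells.

She needs at least three matched experiments, calculating R = log(treated/vehicle in knockout) / log(treated/vehicle in control), with uncertainty, separately for early transcripts and late proteins. Provided controls respond strongly, zero indicates complete dependence and one indicates none. Any remainder could reflect functional cells or off-target activity, and she needs validated null clones to tell which.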